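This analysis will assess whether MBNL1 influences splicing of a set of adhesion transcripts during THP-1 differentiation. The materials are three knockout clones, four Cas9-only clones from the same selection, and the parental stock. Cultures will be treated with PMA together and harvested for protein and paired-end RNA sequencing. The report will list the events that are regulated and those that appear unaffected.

**Control eligibility.** Before sequencing, we will quantify MBNL1 in all clones on one blot against serially diluted, PMA-treated parental lysate, with loading and differentiation markers. Only controls near the parental level will enter the primary comparison. Selected clones may differentiate and show a band despite much lower expression, which would shrink or hide knockout effects in every replicate. The frequency of this problem is unknown.

**Estimation.** We will calculate spliced/(spliced + unspliced) per event and compare knockouts with both eligible controls and parental cells. Low expressers will serve only to identify sensitive targets at comparable coverage.

**Validation.** Several established targets will be checked by RT-PCR. Stepwise re-expression up to parental abundance will distinguish dosage from other clonal differences, and acute depletion in parental cells will test for adaptation.

**Reporting.** An event will be called largely unaffected under these conditions only if controls match parental expression, known targets respond and acute depletion agrees. If no control qualifies, we will state that a null between clones leaves regulation at normal MBNL1 levels possible.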